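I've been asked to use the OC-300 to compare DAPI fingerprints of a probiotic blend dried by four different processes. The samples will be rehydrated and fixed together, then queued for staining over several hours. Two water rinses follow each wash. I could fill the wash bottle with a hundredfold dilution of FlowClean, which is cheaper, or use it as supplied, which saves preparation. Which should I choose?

Live cells would drift while they queued, but these will already be fixed.

What needs thought is that the wash and the staining share a chamber. Rinsing dilutes what came before without necessarily eliminating it, so the more aggressive the liquid, the more activity may be waiting for the next specimen.

Here that could mean traces of protease and detergent sitting with my bacteria throughout incubation. This is probably why neat FlowClean, and even 10%, can change fingerprints. If some members of the blend are more sensitive than others, I might blame a drying process for damage done in the sampler. Nor would I be buying cleaner tubing, because undiluted cleaner leaves nearly as many cells as water.

I'll take the dilution, one part to 99 of ultrapure water, and pass it through the entire sample path after each measurement, ahead of the two rinses. Since the evidence covers few species, I'll compare one sample with a hand-stained portion first. I'll also allow for 1–4% carryover, and distrust any population at only a few percent of its level in the sample before.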